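**Measuring the P100 when high-pass images reverse its polarity**

When comparing early visual ERPs across spatial frequencies, check that the P100 is positive in every condition. In average-referenced adult EEG with small, central faces (about 6°), high-pass faces (above 6 cycles per degree) can produce a negative peak in the P100 window at O1, O2 and Oz. Results differ between labs, so check this in your own data.

Where the reversal occurs, a script seeking the maximum at these usual sites can return a value that is not a P100. Dropping only Oz is not enough.

**Why it happens and gets missed**

One possible explanation is overlap with an early occipital negativity evoked by fine detail. Another is a weak P100, leaving a dip that reads as negative against the average reference.

Because opposite polarities cancel, pooling occipital with lateral sites can distort the high-pass P100, and an average collapsed across conditions can hide the reversal.

**What to do**

1. Plan to measure every condition at PO7 and PO8.
2. Before extracting peaks, plot each condition separately at Oz, O1, O2, PO7 and PO8, through the N170. Confirm that your measurement sites show a positive peak in each.
3. Assume no latency or amplitude order. Labs differ on whether the high-pass P100 is earlier or later, and smaller or larger, than the low-pass and unfiltered ones. A clear positive peak before the N170 counts whether early or late.
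4. Choose one window covering every condition's peak. Start with 60 to 140 ms, extending past 140 ms if needed. If peaks reach the edge, widen it for all conditions.

**How far it reaches**

Don't assume that the reversal carries over to other cutoffs, contrasts, sizes, positions, face identities, tasks, references or ages, or to non-face images.

**When the usual approach is right**

O1, O2 and Oz remain usable when every condition has a clear positive peak there. A collapsed average is a sound guide to sites and windows once you know that the conditions share polarity and similar timing.

**The decision**

If high-pass faces are negative occipitally but positive laterally, measure all conditions at PO7 and PO8 without pooling in occipital sites. If a condition has no positive peak even there, do not treat the script's maximum as a P100.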